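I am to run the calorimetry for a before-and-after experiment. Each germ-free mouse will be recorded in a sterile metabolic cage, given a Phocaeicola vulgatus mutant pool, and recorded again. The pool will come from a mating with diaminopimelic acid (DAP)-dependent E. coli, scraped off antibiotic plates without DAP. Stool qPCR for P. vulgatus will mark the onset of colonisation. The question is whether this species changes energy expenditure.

Using each mouse as its own control handles differences between animals, but everything in the gavage arrives at once. My instrument cannot separate one organism's effects from another's.

I know that E. coli can appear in stool DNA from mice given only a Bilophila library made with MFDpir, despite this sort of selection. Our recipient differs, but I should look, and the planned qPCR would never show it.

I need the actual gavage suspension and fresh pellets from both recording periods. I will plate them in air, to exclude P. vulgatus, with and without DAP. The donor will be my positive control, and any colonies will get a PCR for a donor marker. If the suspension contains donor, I will ask for an independent counterselection that our strain tolerates, then retest to learn whether it helped.

If suspension and mice are clean, I will analyse the traces and include the detection limit. If E. coli turns up, I will report a mixed exposure and book a repeat with pure P. vulgatus before attributing any change to it.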